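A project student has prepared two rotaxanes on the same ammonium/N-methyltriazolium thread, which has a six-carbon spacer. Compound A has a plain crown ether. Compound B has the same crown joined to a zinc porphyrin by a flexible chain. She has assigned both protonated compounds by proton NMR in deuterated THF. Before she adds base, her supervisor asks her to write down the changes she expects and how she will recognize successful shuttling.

A change in chemical shift reflects shielding lost as well as shielding gained, and a porphyrin strongly shields protons lying over its face.

**1. Which way should each N–CH₃ signal move?**

In A it should move upfield, because the arriving crown shields it. In B it should move downfield by roughly 0.6 ppm.

**2. Why is A a poor guide to B?**

Protonated B is a dication that probably folds tightly, placing its porphyrin against the unoccupied triazolium. Deprotonation sends the crown there and disrupts this contact. The crown's shielding is too weak to make up the loss. This account relies largely on modeling, so the sign is more dependable than the size or mechanism. Opposite movements in her two compounds would implicate the porphyrin.

**3. How can she establish that B has switched?**

She should look for downfield changes near 1.5 ppm at the triazolium C–H and 0.7 ppm at its adjacent CH₂, plus an upfield change near 1.2 ppm at the methylenes flanking the ammonium. Together these locate the ring independently of the methyl.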